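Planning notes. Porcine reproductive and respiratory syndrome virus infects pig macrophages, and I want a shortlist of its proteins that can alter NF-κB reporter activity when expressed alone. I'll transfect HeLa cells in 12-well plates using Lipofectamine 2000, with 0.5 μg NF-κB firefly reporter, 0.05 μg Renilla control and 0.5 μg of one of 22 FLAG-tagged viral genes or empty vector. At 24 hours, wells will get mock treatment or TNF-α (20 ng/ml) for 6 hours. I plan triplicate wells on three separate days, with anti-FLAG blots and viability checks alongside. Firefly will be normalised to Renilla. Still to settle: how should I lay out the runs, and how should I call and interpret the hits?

Run all 22 genes each day, with five genes plus empty vector per plate, each mock and TNF-treated. Triplicates then take 15 plates daily, with positions shuffled. Express firefly/Renilla relative to the same plate's matching vector well, average the triplicates, and test log ratios across days (n = 3). Shortlist consistent changes of roughly twofold or more, at a 5% false discovery rate.

Plate-matched controls absorb handling differences, and days are the independent replicates. Mock wells reveal activators, while TNF wells reveal inhibitors or enhancers. Viability and raw luciferase values will expose toxicity or Renilla-driven ratios, and undetected proteins remain inconclusive. Hits alter reporter activity in HeLa and merit follow-up in macrophages.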